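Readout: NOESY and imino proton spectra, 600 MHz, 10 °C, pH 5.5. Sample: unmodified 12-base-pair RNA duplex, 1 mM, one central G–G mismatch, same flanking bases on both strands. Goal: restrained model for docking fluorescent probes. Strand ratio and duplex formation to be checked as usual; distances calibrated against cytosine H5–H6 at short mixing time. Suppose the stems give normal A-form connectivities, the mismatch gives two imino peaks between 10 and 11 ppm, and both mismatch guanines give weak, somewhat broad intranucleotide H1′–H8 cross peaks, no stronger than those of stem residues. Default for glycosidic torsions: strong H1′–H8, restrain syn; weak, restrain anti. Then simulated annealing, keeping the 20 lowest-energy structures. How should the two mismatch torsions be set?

The default rule rests on distance. H1′–H8 is about 2.5 Å in a syn guanosine and 3.7 Å in an anti one, so the inverse sixth-power dependence gives roughly a tenfold difference in NOE. A weak peak implies anti, however, only if the residue holds one conformation and its signal is not being lost in some other way.

Normal stem connectivities support the duplex but do not establish either condition at the mismatch. Two imino peaks at 10–11 ppm are compatible with a syn–anti G–G pair, although they do not prove that geometry or identify a syn partner.

Because both guanines have the same flanking bases, the syn–anti and anti–syn arrangements should have similar energies, and the pair may flip between them. Very fast exchange would give each guanine about half the syn intensity, still around five times the anti value, so the weak peaks argue against that case. Exchange nearer the chemical-shift timescale behaves differently. It broadens the resonances and can reduce a syn cross peak to stem-like height or hide it altogether. Calibration against cytosine H5–H6 cannot correct such a local loss.

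Both mismatch peaks are broad, as this explanation predicts. A mobile anti–anti pair remains possible, but these intensities cannot distinguish it from an exchanging pair in which one guanine is always syn. Restraining both anti would force that choice on all 20 structures and could present the wrong base edges for docking.

Both mismatch torsions should therefore be left unrestrained, with distance restraints derived from the broadened peaks omitted so that they do not reimpose anti. Anneal from syn–anti, anti–syn and anti–anti starts, and carry each family that fits the remaining data into docking as an unresolved alternative.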